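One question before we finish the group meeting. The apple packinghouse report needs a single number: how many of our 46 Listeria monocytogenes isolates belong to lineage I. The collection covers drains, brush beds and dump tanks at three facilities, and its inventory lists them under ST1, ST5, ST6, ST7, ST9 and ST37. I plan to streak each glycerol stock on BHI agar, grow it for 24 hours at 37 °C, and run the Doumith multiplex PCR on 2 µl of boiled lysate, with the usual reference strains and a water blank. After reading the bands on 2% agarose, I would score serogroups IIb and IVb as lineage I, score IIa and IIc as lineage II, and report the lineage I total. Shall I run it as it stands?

The thing that could spoil your count is a mismatch between serogroup and lineage, since the PCR reads one and you are reporting the other. Some lineage III and IV strains give an ambiguous or 4b-like pattern, but none of your six sequence types belongs to those lineages. There is also the IVb variant, which carries the lmo0737 band on top of the usual IVb bands and would fall outside your scoring rule despite being lineage I. That deserves a thought in a produce collection, but it is mainly associated with types such as ST382 and ST554, which you don't list.

Going through what you do have, ST1 and ST6 normally type as IVb and ST5 as IIb, and all three are lineage I. ST7 and ST37 normally type as IIa and ST9 as IIc, and all three are lineage II. Even an ST9 isolate that came out as IIa would leave the total unchanged, so your rule sorts every listed type correctly.

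Could the bench work shift the number? Boiling can lyse Listeria inefficiently, but a failed lysate would also lack the prs band, so you would see a failure instead of scoring the wrong lineage. The reference strains show whether each primer pair is working, the blank covers reagent contamination, and 2% agarose separates these products adequately. Repeated recovery of one resident strain from a drain would matter if you were counting independent introductions, but the report asks only how many of the 46 isolates are lineage I.

That leaves whether you need the PCR at all, because a sequence type recorded against each isolate already implies its lineage. The inventory therefore gives you an expected total, but one small PCR run is a modest price for a result on the stocks actually in your freezer, and I am very confident that the method suits this collection. Yes, run it as it stands and report IIb plus IVb as your lineage I total.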